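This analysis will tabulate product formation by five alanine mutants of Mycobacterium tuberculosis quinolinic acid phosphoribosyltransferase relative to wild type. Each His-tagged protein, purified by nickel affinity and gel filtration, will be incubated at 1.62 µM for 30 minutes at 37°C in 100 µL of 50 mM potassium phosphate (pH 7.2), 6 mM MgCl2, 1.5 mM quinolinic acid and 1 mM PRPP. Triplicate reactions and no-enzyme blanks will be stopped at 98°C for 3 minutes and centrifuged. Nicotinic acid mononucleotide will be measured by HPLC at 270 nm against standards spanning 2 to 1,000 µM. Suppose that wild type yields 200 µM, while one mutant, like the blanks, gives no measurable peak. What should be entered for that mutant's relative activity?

The lowest standard, 2 µM, is 1% of the wild-type yield, and this sets the limit on what an absent peak can mean. Could 1.62 µM enzyme be too little to reveal a weakened mutant? At this concentration, wild type completes about 120 turnovers per subunit, while reaching 2 µM takes only slightly more than one in the whole 30 minutes. A mutant retaining 10% of wild-type output would give 20 µM, and one retaining 2% would give 4 µM, both within the calibrated range. Wild type also consumes only a fifth of the PRPP, so substrate exhaustion is not compressing the comparison. Any activity that escapes detection is therefore too small to alter the finding that the substitution severely impairs the enzyme, and no repeat at higher concentration is needed for this table.

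The mutant will be entered as "not detected (<1% of wild type)", with a footnote giving the 2 µM limit and the assay conditions. Mutants with measurable peaks will be reported as mean percentages of wild type, with standard deviations.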